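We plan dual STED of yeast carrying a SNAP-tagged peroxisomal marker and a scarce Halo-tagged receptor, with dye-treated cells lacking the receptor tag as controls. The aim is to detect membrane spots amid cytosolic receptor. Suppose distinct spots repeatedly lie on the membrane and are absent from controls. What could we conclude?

A faint signal invites the question of whether something incidental shapes the readout and distorts comparisons. Gene-silencing hairpins, for instance, can score poorly because their targets sit far from a reporter's fluorescent gene.

Scarcity becomes such an influence when intensities are correlated along a membrane. Chance gaps probably lower r, so that job calls for a confocal GFP partner and a Halo-tagged STED marker. This experiment, however, calculates no correlation.

Picking out membrane spots from cytosolic signal is something STED does well, even when labelling is too sparse for a profile. Keep both STED channels, overlay the spots on the marker outline, and, if they are more frequent there than in the neighbouring cytosol, conclude that some receptor is located at the peroxisomal membrane.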